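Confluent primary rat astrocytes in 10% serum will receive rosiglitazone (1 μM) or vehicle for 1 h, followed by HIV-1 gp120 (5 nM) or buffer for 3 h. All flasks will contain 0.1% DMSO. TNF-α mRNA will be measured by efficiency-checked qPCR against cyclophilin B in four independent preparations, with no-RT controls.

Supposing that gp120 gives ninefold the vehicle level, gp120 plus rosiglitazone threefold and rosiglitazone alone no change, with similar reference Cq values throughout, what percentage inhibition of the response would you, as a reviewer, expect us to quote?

Your final number starts as TNF-α transcript in the attached cells, so I first considered whether some could be lost through toxicity or altered cell number. Four hours leaves little time for proliferation in confluent cultures, DMSO is matched, and 1 μM rosiglitazone is a modest dose. Dying cells would also take their cyclophilin B RNA with them. Losing two thirds of the cells would shift its Cq by roughly 1.6 cycles if you load equal fractions of each extract, and would largely cancel in the ratio anyway. Toxicity would have to remove the responding cells selectively, which is unlikely here and gets no support from the unchanged drug-only result.

From extraction through reverse transcription, losses should affect the groups alike, while your efficiency checks and no-RT controls cover amplification bias and genomic DNA. The remaining point is that the measured transcript includes the basal amount, which is not part of the response to gp120. Since rosiglitazone alone leaves that baseline at 1, the same subtraction applies to both groups. The induced increment is therefore 8 without the drug and 2 with it.

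I would expect you to quote 75% inhibition of the gp120-induced rise in TNF-α mRNA at 3 hours, calculated as 100 × (9 − 3)/(9 − 1). Calculate it on linear values within each preparation, and give the mean and interval alongside the fold changes. The alternative figure of 67% describes the reduction in total TNF-α mRNA, including baseline, and would need that label.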